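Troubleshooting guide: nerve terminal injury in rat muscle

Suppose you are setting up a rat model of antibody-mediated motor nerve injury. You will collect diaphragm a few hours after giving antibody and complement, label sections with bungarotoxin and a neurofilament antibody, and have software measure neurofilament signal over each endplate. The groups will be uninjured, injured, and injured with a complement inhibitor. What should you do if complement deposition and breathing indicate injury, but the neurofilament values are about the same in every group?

Look at the shape of the terminals before calling the axons intact. In mice that express complex gangliosides only in neurons, anti-GM1 antibody and complement often leave neurofilament fragmented but still stained at six hours, and signal software can miss real protection. The fragments probably keep enough signal to pass as intact, although a true loss hidden by variable staining, thresholds or small groups remains possible. That evidence comes from mouse diaphragm sections and one software method, so check for the problem in your rats.

1. Stain and image injured and uninjured muscle together, avoiding saturation.
2. Classify terminals blind as normal, fragmented or absent. If uninjured terminals often look fragmented, correct your preparation or criteria first.
3. Run the software on those same terminals. Keep it if it clearly separates both fragmented and absent terminals from normal ones. If many fragmented terminals read as normal, it is missing damage, though this check cannot tell you why.

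If the software misses damage, score shape as follows.

4. Write down your criteria before comparing treatments, since judging by eye is subjective. Normal terminals have distinct, continuous branches. Abnormal terminals have fragmented or absent staining.
5. Choose endplates using only the bungarotoxin channel. At least 100 per rat is a workable number, though not a proven optimum.
6. Classify each terminal without knowing its treatment. A fragmented terminal is abnormal however bright it is, and this is the rule that matters most.
7. For each rat, calculate 100 × normal terminals ÷ endplates scored. Compare groups with rats as replicates.
8. Confirm that antibody exposure is similar in the injured groups, and read the scores alongside breathing and complement deposition. Deposition should still be measured by intensity.

If injury in your rats mostly clears the stain, measure signal. If it leaves fragments that read as intact, make percentage normal your primary outcome.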